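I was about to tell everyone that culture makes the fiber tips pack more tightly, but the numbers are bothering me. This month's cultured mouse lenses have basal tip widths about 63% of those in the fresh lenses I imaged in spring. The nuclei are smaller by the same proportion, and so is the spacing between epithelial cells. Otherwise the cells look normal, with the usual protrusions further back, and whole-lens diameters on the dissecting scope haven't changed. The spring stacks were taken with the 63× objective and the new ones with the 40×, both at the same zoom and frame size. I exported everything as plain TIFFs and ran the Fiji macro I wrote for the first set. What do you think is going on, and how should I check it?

This is almost certainly a calibration error, since 40/63 is 0.635. Your macro is probably applying the 63× pixel size to the 40× images, or reporting pixels, which shrinks everything equally.

Open an original microscope file from each set with Bio-Formats and compare pixel sizes under Image > Properties. The new pixels should be 1.575 times wider. Then look for a hard-coded scale in the macro or a global setting in Set Scale. If the metadata are gone, image a stage micrometer with both objectives.

Rerun with each file's own calibration, adjusting any pixel-based filters and size cutoffs. As a preview, multiply the new widths by 1.575 and areas by 2.48.

I expect the packing difference to vanish, so hold the announcement. Test any remainder using fresh and cultured littermate lenses imaged together.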